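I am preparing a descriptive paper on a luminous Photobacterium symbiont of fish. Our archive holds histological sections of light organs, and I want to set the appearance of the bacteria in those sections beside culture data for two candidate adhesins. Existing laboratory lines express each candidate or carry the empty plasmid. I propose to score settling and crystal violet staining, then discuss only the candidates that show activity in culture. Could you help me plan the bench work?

Your rule for choosing candidates could discard a protein with a real effect. In a strain of the related species P. damselae, expressing either of two adhesins slows the dispersal of centrifuged cells, although neither of your proposed tests registers a change. Whether that carries over to your symbiont is an open question, which you can answer with a centrifuge and a tube roller.

1. Harvest the expressing and empty-plasmid lines in late exponential growth, and dilute each with growth medium to OD600 0.5.

2. Transfer 5 mL to a 15 mL tube and spin at 4 °C for 5 minutes at 3,220 g.

3. Move the tubes gently to a roller at room temperature and run it at 33 rpm. Each pellet must start whole, beneath its own supernatant.

4. Record supernatant OD600 three times at each of 0, 30, 45, 60, 90 and 120 minutes. Slower clouding indicates slower dispersal. Should the control release everything at once, or nothing, try other spin and sampling times to get a gradual curve.

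5. Fully resuspend each sample and measure it again. A tube with fewer cells could mimic slow release, so trace unequal totals to growth, lysis or persistent clumps and correct the problem before reading the curves.

6. Perform at least three independent experiments. One suitable comparison is a one-way ANOVA on the areas under the curves, followed by Tukey's test.

Take care when placing these data beside the sections. A persistent pellet might reflect cells binding each other, gripping the plastic or packing differently, so it cannot establish the cause of any clusters in tissue.

Where a candidate's curve rises gradually alongside the control's, establish that the protein is on the cell surface, then state that you detected no effect in these conditions. Where release is consistently slower, keep the candidate in the paper and describe it as increasing resistance to dispersal in culture.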